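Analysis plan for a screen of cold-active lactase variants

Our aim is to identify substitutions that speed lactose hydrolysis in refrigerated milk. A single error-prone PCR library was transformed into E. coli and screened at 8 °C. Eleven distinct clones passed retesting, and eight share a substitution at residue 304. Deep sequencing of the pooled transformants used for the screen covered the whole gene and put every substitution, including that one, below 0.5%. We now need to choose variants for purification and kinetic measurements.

Candidates will be ranked by recurrence among the winners. That ranking is unreliable when a variant has spread through a library during PCR or cloning, so that winners inherit it whether or not it helps. Here the input pool was measured directly, and the change at 304 was below 0.5%. Its presence in eight of eleven distinct winners is strong enrichment, and sequencing a handful of unscreened colonies would add little.

We will align the winners to the parent and count the clones carrying each substitution. Residue 304 will be examined first, followed by other repeated changes and by different substitutions that lie close together or alter chemistry in a similar way.

Each chosen change will be introduced alone into a verified, single-colony isolate of the parent. Variants and parent will be expressed in fresh cells, purified in parallel and assayed on lactose at 8 °C. We will report kcat and Km with uncertainty from independent preparations. A candidate that shows no gain alone will be retested with the change at 304 if the two occurred together.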